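A protein can be plentiful and nearly invisible if the patch that its antibody recognizes is obstructed. On blots of oxidant-treated cells, a band can fade although most of the protein still runs there. A reversible modification probably hides it, since chemical reduction after separation restores detection.

Likewise, cells rich in HIV envelope protein can stain feebly when a sugar chain overhangs the chosen site. Vaccine researchers find the protein by using antibodies against other parts.

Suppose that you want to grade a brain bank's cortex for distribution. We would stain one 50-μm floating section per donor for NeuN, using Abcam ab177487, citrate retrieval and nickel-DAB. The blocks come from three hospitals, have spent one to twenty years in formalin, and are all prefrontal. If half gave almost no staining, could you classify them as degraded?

Your grade would hang on one patch in variably modified samples. Crosslinks probably obstruct NeuN as the sugar obstructs the envelope, so you could discard useful older brains. Reduction won't reverse fixation, but switching antibodies may help.

A blank alone wouldn't establish degradation. Rabbit ab177487 performs well at one year yet can fail from five, whereas mouse ab104224, equally monoclonal, can stain twenty-year tissue. Not every lab sees the same pattern, so test ab104224 at 1:5,000 for 18 hours on blank blocks beside recent ones. Confirm neurons with a Nissl stain. Grade intensity only among similarly fixed blocks, because storage can weaken Nissl, NeuN and Iba1 while boosting GFAP.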